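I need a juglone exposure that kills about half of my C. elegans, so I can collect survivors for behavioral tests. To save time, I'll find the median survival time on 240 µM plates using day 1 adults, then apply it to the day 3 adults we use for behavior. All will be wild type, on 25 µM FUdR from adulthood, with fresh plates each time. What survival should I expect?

Internal hatching would normally be a concern at these ages, but your FUdR prevents it.

The weaker link is calibrating at one stage and applying the result at another. This works only if sensitivity is flat between them, and stages that both count as young can lie at the foot and the summit of a steep rise.

Days 1 and 3 may be just such a pair. Acute juglone resistance can start below even the day 12 level, then peak on day 3. I would tentatively expect more than half to survive, leaving you with a more mildly selected population than you intended. Heavier uptake on day 1 might contribute, but that hasn't been tested, and defenses may truly be strengthening.

Don't let day 1 stand in for young adults generally. Results are mixed across labs, so check days 1, 2, 3 and 5 side by side on one fresh batch, scoring three biological replicates of twenty worms per age hourly. If you want to interpret any rise as general hardiness, test paraquat and heat too. For the collection itself, take the exposure time from the day 3 curve, and match hours since the final molt between calibration and experiment.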